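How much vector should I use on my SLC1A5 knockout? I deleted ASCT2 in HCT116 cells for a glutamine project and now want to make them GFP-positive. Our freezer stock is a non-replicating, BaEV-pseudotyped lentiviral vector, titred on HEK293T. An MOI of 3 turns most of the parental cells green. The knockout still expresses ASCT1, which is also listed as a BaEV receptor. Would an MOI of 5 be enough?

Most people would raise the dose a little, as you suggest, but expect that to leave under 1% of cells green. Your titre mainly measures entry through ASCT2. Human ASCT1 supports strong cell fusion yet admits BaEV vectors very poorly, so your effective titre could be a thousandfold lower. Since you only need GFP, switch to a VSV-G pseudotype. If you must keep BaEV, first test several doses on your clone beside parental cells, and plan from the measured positive fraction. The evidence comes from few cell clones, so yours may differ.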